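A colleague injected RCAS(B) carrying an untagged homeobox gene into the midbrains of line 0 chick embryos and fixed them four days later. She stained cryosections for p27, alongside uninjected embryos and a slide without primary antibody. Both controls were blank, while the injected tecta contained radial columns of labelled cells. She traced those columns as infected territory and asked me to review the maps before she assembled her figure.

Checking which birds laid the eggs is the decisive step, and hers came from line 0. That line was bred to lack the endogenous subgroup E proviruses, so her reading of the p27 stain stands.

The concern arises with ordinary flocks, including those certified specific pathogen free. Their embryos often make Gag from inherited loci, sometimes in columns that resemble infected clones. Because flockmates differ, a few blank controls cannot vouch for an injected embryo. With those eggs I would have asked her to map the vector with a subgroup B envelope antiserum or a B-specific gp85 probe.

Her embryos lack that source of Gag. The blank controls address ordinary staining background, which is all that they need to do here, and an envelope stain would add work without resolving any ambiguity. I told her to keep the tracings, score the remaining sections by p27 and name the line in her methods. Any claim that these cells express the homeobox gene needs its own check, but the infection maps can go into the figure.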